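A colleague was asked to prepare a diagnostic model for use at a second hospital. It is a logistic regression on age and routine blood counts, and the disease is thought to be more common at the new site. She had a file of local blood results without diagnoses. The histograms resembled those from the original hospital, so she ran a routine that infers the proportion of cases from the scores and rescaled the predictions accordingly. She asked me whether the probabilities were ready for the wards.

They are not ready, because the prevalence needs to come from confirmed local diagnoses.

Her routine, expectation-maximisation (EM), assumes that cases have the same predictor distributions at both hospitals, and that non-cases do too. Similar histograms cannot establish this. Other site differences can be read as a change in prevalence and magnified. If cases score 0.3 above non-cases on average, a stray shift of 0.03 looks like ten percentage points of disease. Confusion-matrix inversion shares this weakness. Simply averaging the predictions may be less biased, but it leans towards the training prevalence and is also unreliable.

I recommended these steps:

1. Limit the model to the ages it was trained on, since rescaling cannot mend poor ranking.
2. Establish the prevalence π from recent, representative laboratory records, or test consecutive eligible patients whatever their scores. This deserves most of the effort. A 95% margin d needs n = 3.84π(1 − π)/d² patients, or about 100 for ±10 points and 400 for ±5.
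3. Until then, mark the probabilities as uncalibrated, take their unadjusted mean as a rough guess, and see whether decisions change across plausible prevalences. Keep EM as a sensitivity analysis only. Bootstrapping will not expose its bias.
4. Convert each prediction p to q with logit(q) = logit(p) + logit(π) − logit(t), where t is the training prevalence and logit(x) = ln[x/(1 − x)].
5. Compare calibration plots and deviance before and after, preferably in held-out confirmed patients. Even the correct prevalence does not always help. If miscalibration persists, refit the intercept and slope on logit(p), or retrain.
6. Set the decision threshold locally, and refresh π as seasons change.

The evidence on these errors comes from a narrow range of dengue models. Comparing her EM estimate with the confirmed proportion will show how it fares here.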